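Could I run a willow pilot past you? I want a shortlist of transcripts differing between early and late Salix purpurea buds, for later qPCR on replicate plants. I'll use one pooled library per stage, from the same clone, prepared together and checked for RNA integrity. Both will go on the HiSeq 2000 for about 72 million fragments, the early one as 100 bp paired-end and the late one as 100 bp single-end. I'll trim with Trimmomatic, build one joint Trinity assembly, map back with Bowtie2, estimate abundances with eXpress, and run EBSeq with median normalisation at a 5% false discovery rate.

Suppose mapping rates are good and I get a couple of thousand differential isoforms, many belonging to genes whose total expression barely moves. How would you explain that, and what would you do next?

Isoform changes under a steady gene total could reflect developmental splicing, but they also arise when the same reads are divided differently among similar transcripts. The question is whether any step treats the two stages differently.

Extraction and library reagents can bias coverage, particularly in buds rich in phenolics and polysaccharides. With shared preparation and intact RNA, however, that is unlikely to produce thousands of isoform shifts. Pooling hides plant variation, which is tolerable for a shortlist awaiting qPCR.

Sequencing format, by contrast, coincides exactly with stage, and it affects each later step. Trimmomatic handles pairs and single reads differently. Trinity produces many isoforms sharing most of their sequence, with willow's duplicated genes adding further ambiguity. Bowtie2 can restrict a pair to transcripts compatible with both ends, whereas a single read often fits several equally well. eXpress then has fragment lengths and extra sequence to guide allocation in the early sample only. Identical RNA can therefore yield quite different isoform counts with nearly the same gene total. Mapping rates stay good because the reads still map, and median normalisation cannot correct transcript-specific shifts. EBSeq reads those shifts as stage effects. At this depth, the artefact could plausibly supply much of the list.

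The likeliest explanation is therefore the mismatch between paired-end and single-end reads, with some real regulation mixed in. If sequencing has not begun, both libraries should be run paired-end. Otherwise, the early library should be reduced to read 1, both trimmed identically, and mapping, eXpress and EBSeq repeated against the joint assembly with matching settings. Comparing the early library's paired and single-end versions will show directly which calls format alone can generate. The qPCR shortlist should come from the matched analysis, favouring large gene-level changes and isoforms supported by distinguishing junction reads.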